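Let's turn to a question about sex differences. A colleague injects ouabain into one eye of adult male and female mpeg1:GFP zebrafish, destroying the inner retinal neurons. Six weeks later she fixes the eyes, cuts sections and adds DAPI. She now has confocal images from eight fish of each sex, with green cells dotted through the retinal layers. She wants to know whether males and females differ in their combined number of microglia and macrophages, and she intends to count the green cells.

Should the word ouabain worry us? It would if she had collected those eyes one to three days after the injection. During that early response, many cells that look like macrophages show no mpeg1 reporter signal, perhaps because newcomers are slow to switch it on or activated cells turn it down. For such samples you count by L-plastin and confirm identity with Mpx and H&E.

But look at her calendar. She waited six weeks. By about two weeks, mpeg1:GFP and L-plastin label the same cells again, and she is well beyond that, working with regenerated retina. So she can go ahead and count green cells, just as she intended.

She picks three or four non-adjacent sections from each fish, uses the same retinal boundaries throughout, and counts GFP-positive cells that have an intact nucleus. She multiplies by 100 and divides by the length in micrometres along the base of the outer nuclear layer. Then she takes one average per animal and compares her eight males with her eight females.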